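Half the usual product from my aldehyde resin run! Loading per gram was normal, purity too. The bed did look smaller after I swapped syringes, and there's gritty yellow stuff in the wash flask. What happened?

You most likely lost about half your resin during the syringe swap, and the gritty yellow stuff is the missing beads. Loading per gram and purity stayed normal because the chemistry worked on the resin that remained. Don't empty that flask, because your product is probably still attached.

The likeliest route is a loose, torn or missing frit in the new syringe. Otherwise, beads spilled during transfer, and some may still be in the old barrel. Put a little grit under a microscope and add dichloromethane. Spheres or fragments that swell without dissolving are resin, whereas precipitated reagents will generally dissolve in DMF, methanol or water. To check the syringe, drain a slurry of spare resin through it into a clean vial and look for escapees.

Collect the solid on a sintered funnel, wash it well with DMF, methanol and dichloromethane, then dry and weigh it. Cleave 5 to 10 mg and run LCMS. The beads missed every step after they escaped, so you may find an intermediate, in which case you can resume from there. Keep them separate from the good batch, since a gradual leak gives a mixture of stages, and waste piperidine or coupling reagents may have altered them. If TFA went into that flask, check the liquid too, as the product may have come off. If the test cleavage is messy, remaking the missing half will be quicker than rescuing it.

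Next time, seat the frit firmly, transfer the resin as a slurry with three rinses, and mark the bed height in one solvent so that losses show. Draining into a clean flask after any swap makes recovery easy.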